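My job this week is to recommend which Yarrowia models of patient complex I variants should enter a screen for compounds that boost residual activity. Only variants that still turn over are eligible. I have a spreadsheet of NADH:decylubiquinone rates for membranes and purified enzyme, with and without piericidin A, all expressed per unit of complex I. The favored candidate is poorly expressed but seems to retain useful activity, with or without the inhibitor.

The favorite's rate survives piericidin, and it was measured with NADH in a yeast that has NDH2. That alternative dehydrogenase is insensitive to piericidin, occurs in the membranes and can persist unevenly through affinity and size-exclusion purification. We might spend the whole screen stimulating the wrong enzyme.

Before recommending anything, I need new rates with 200 µM deamino-NADH, which NDH2 essentially leaves alone. I will use 200 µM decylubiquinone, with and without 1 µM piericidin A, and include the purified samples. A variant qualifies only if its unnormalized rate clearly exceeds that of inhibited wild type. If it stays above that level with inhibitor present, I will titrate piericidin to test for real resistance.

The spreadsheet's normalization also worries me, because dividing background by low content flatters exactly the poorly expressed candidates. I will list content separately, using 100 µM deamino-NADH and 500 µM APAD⁺ with piericidin, plus alamethicin for membranes, and reading A400 minus A450 (3.16 mM⁻¹ cm⁻¹). The screen itself should also run on deamino-NADH.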